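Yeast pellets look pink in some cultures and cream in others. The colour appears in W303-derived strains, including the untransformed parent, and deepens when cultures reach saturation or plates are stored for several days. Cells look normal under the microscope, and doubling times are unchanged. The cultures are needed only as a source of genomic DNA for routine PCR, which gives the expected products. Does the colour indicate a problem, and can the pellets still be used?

The colour is harmless, and the pellets are fine to use. W303 carries the ade2-1 mutation, which blocks adenine synthesis. When adenine in the medium runs low, the cells switch on the pathway and accumulate an intermediate that forms a red pigment in the vacuole. That is why the colour deepens in saturated cultures and on stored plates.

Cream cultures have usually just not exhausted their adenine, because they were harvested earlier or grown in a richer batch of medium. A strain that stays cream even at saturation may carry a functional ADE2 gene, or may be a petite, since respiratory-deficient cells develop much less colour. That is only worth checking if you later need it for physiological work, in which case test growth on medium lacking adenine and on glycerol.

Carry on extracting DNA as usual, with no extra cleanup, as your PCRs already show that it is good enough. If you prefer cream pellets, add adenine sulfate to about 40 mg per litre, or up to 100 mg per litre for saturated cultures. When restreaking, pick a typical pink colony, because the occasional white one among them is often a spontaneous mutant.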